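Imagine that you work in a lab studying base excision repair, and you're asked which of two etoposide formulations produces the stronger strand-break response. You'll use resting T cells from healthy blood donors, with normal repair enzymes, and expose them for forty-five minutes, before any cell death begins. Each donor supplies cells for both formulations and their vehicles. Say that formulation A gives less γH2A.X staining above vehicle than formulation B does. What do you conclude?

You conclude that A produces the weaker response. When would dim staining mislead you? Think of proliferating mouse T cells without Apex1, which can look dimmer than normal cells in lymph nodes despite accumulating abasic sites. That result varies among labs, so there you would check the direction and count the lesions. But your cells are resting, their repair is intact, and you're asking about strand-break signaling, which γH2A.X reports well. Subtract each vehicle reading, compare the formulations within donors, and rank B above A.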